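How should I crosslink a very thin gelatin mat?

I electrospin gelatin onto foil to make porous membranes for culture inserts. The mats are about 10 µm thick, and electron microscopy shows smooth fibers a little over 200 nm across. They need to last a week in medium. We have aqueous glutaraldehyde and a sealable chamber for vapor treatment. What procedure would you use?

Best answer: That vapor is humid enough to fuse bare gelatin fibers, so change how you spin. Lay down about 175 µm of polyvinylpyrrolidone (PVP) fibers, then spin your gelatin on top. In a fume hood, seal both over 25% glutaraldehyde for 90 minutes at room temperature. The PVP collapses into a film, apparently absorbing moisture while the gelatin keeps its shape. Clamp the stack dry, dissolve the PVP in water, quench in 2 M glycine for four hours, and wash. Evidence is limited, so image an unbacked control too.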